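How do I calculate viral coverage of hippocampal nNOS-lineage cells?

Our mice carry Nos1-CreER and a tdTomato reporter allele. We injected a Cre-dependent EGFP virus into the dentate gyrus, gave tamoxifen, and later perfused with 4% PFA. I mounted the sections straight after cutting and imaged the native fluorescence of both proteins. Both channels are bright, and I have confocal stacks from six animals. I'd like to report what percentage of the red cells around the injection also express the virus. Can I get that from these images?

Most people would start by marking the red somata and counting how many are also green, and that is the right approach here.

Overlap counts in this field go wrong when an antibody is used to detect nNOS itself. Tissue fixed in 4% PFA can lose much of that staining, so those experiments need a short fix in 1% instead. Both of your signals come directly from fluorescent proteins. No antibody has to reach an nNOS epitope, and both proteins have clearly survived fixation, so carry on with your images.

1. Define the region by anatomy and a fixed distance from the injection track. Drawing it around the greenest patch would inflate coverage.

2. Take evenly spaced sections through that region, following the same rule in every mouse.

3. Check for bleed-through using single-color samples. An uninjected area containing only tdTomato will also give you the background in the green channel. Set your thresholds now and keep them fixed.

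4. Turn green off and tag all the red somata. Follow each through the stack so that you count it once, and use a consistent rule for cells touching the borders.

5. Turn green back on and score the tagged cells slice by slice. Maximum projections can merge two cells lying at different depths.

6. Sum the counts within each mouse and calculate coverage as 100 × red-and-green somata / all red somata. Plot all six percentages with a mean and standard deviation, treating the mouse as the replicate.

7. Tally green-only cells separately. The viral and genomic reporters can recombine with different efficiencies, so those cells don't automatically indicate leak. An injected Cre-negative animal will help you check.

In the figure legend, call the result the percentage of tdTomato-labeled cells expressing EGFP within your defined region. Include the tamoxifen schedule, since it affects which cells turn red.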